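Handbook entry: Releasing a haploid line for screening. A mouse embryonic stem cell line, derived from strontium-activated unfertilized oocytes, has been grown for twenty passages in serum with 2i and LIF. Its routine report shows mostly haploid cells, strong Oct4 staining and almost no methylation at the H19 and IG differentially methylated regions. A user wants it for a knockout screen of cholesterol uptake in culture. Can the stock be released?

Such readings arise because these two regions acquire their germline methylation in the male, while oocytes leave them unmethylated. Low values signal damage in sperm-derived lines intended for making mice. Those lines need a2i (Src and GSK3 inhibitors) and LIF throughout, with serum replaced by N2B27 after one or two passages. This line came from unfertilized eggs and had no paternal marks to lose, so release it after the ordinary checks.

1. Record the methylation result as expected for a maternal genome. It gives no reason to derive the line again.
2. Keep the current medium, because the cells grow well and remain undifferentiated in it.
3. Confirm a normal karyotype and a negative mycoplasma test, since either problem could distort the screen.
4. Sort for haploid cells shortly before mutagenesis, because a second gene copy can mask a recessive mutation.
5. Freeze backup vials and hand over enough cells to cover the library, so that replicates start from the same stock and rare mutants are represented.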